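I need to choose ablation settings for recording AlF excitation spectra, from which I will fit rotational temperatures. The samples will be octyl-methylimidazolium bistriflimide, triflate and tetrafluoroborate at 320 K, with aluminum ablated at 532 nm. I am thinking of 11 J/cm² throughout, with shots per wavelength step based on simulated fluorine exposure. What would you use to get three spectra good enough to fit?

Scaling shots from simulated exposure is the usual choice, but it misses the anion's large effect on yield and could leave triflate's lines too noisy to fit. Triflate runs 10–15 times below bistriflimide, whereas tetrafluoroborate roughly equals bistriflimide despite exposing much less fluorine. Use about 42 J/cm², which roughly triples the two strong signals and makes triflate quantifiable. On one strong line, alternate each salt with the bistriflimide and compare integrated signals. Set shots per step from those responses, and scan all three at that fluence, giving triflate most of the time.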